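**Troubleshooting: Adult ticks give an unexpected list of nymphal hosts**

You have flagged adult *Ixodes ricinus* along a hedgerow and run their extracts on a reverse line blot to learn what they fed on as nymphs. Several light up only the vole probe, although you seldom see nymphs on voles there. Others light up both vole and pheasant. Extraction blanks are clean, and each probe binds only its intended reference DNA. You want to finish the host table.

These patterns arise because ticks digest blood inside midgut cells, where larval meal remnants can outlast two molts. Assays also miss meals, so a lone vole signal may date from the larval stage. Such older signals can be about as common as nymphal ones.

Keep vole and pheasant together as two plausible meals. Report every adult result, single or double, as "larval or nymphal meal, stage unresolved," whatever its intensity. Findings on persistence are limited and differ between laboratories, so check locally by testing adults reared on two known, different hosts.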